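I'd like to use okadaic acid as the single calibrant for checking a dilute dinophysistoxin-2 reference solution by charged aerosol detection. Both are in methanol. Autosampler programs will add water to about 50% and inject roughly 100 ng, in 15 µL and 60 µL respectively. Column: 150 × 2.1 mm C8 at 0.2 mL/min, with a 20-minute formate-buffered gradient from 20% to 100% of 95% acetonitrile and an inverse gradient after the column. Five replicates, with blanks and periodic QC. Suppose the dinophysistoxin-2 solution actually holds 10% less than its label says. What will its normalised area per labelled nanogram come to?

I'm comparing two nonvolatile isomers with the same mass and functional groups, so their charged aerosol responses per nanogram should be nearly identical. They elute close together, and the inverse gradient removes most of the remaining solvent difference.

My main question is the fourfold difference in injection volume. The column holds roughly 0.3 mL of liquid, so 60 µL is about a fifth of that, and 50% methanol is stronger than the starting eluent of 19% acetonitrile. That would smear a weakly retained compound. These lipophilic polyethers, though, remain well retained on C8 in 50% methanol, so they should collect near the inlet and elute much later in the gradient. Slight broadening would barely change the area. Delivery error would have to approach 10% between the programs to conceal or double the shortfall, whereas a working autosampler should meter these volumes to roughly 1–2%. At a few micrograms per millilitre, both compounds should also stay dissolved after the water is added.

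I also wonder about the detector's curved response, but I'm comparing about 90 ng with 100 ng. Even with a response exponent anywhere from 0.8 to 1.2, the ratio would only range from about 0.92 to 0.88.

I therefore expect the dinophysistoxin-2 area per labelled nanogram to come to about 0.90 of the okadaic acid value, give or take a few hundredths. The 10% shortfall should show through, and okadaic acid is a suitable single calibrant.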